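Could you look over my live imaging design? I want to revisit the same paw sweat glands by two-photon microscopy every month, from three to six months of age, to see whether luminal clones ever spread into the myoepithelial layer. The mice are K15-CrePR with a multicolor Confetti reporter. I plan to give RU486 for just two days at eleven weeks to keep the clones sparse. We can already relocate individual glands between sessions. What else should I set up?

Move the induction to the pups and keep your imaging dates. K15 appears to become active in both coil layers as glands mature. A short adult pulse may give sparse labeling, but it will still mark myoepithelial cells. These persist for months, and one lying beside a luminal cell of the same color could pass for part of a bipotent clone.

1. Administer RU486 daily from postnatal day 5 through day 9. Pilot a dose that pups tolerate and that leaves clones well separated.
2. Give vehicle to other litters and house them apart. Keep some for the baseline and some for the endpoint, since spontaneous recombination can accumulate in either layer.
3. Fix baseline paws on day 22. Stain for K8 or K18 and for smooth muscle actin or p63, using channels distinguishable from Confetti, and acquire confocal stacks.
4. For each mouse, divide labeled myoepithelial cells by all labeled coil cells. Go ahead if the result is near zero and luminal labeling is well above vehicle. If it fails, try a lower dose on the same days or validate a different luminal driver.
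5. Induce a small adult Confetti group too, expecting both layers to be marked. Other labs have had mixed outcomes, and dose or reporter may explain some of the apparent age effect, so you need your own comparison. Avoid compromising on days 10–21, where specificity is unmapped.
6. Let the early-induced mice reach three months without more RU486, then begin imaging. Record each clone's starting size, because some growth will have occurred during development.
7. At six months, fix the imaged paws and the age-matched controls. Repeat the stains and score coil, duct and epidermis separately.

Consider a switch of fate only if the final myoepithelial labeling is greater than baseline contamination and leak together could explain.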